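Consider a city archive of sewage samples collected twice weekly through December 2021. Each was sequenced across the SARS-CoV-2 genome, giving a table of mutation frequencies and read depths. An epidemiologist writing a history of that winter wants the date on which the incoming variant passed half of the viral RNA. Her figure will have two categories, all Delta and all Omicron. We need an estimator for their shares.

First decide whether one barcode per lineage can represent the distinction being measured. This follows from how reads arise.

Suppose genome h has proportion p(h), and g(h,i) equals one if it carries mutation i and zero otherwise. Sampling reads gives the expected frequency

f(i) = Σ p(h)g(h,i).

Write each genome as its lineage barcode b(L,i) plus a deviation d(h,i). With lineage totals a(L), this becomes

f(i) = Σ a(L)b(L,i) + Σ p(h)d(h,i).

Barcode fitting drops the last sum. That term does not shrink with depth, and resampling does not expose it. When a parent and child differ at very few sites, it can rival their whole difference. One must then fit haplotypes from the full tree, as WEPP does, before summing.

Here the categories are Delta and Omicron, separated by dozens of mutations. Deviations mainly shuffle abundance within each category, and those transfers cancel in the totals.

Therefore use ordinary Freyja. Minimize the depth-weighted absolute differences between observed frequencies and Σ a(L)b(L,i), with nonnegative shares summing to one. Total each category and find the sampling dates between which Omicron crosses one half.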